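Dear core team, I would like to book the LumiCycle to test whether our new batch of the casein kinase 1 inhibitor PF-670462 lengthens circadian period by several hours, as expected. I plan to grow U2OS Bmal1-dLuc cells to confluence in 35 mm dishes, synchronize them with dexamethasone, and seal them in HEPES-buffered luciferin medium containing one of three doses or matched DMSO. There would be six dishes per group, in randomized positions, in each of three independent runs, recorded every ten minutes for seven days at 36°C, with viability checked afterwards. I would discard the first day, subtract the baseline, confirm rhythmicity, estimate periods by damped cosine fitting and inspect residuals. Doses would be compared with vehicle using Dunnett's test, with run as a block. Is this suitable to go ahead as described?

We can begin by setting the expected effect against the recording window. U2OS cells cycle in roughly 24 hours, and discarding the first day leaves 144 hours, or six cycles. A period of 28 to 30 hours still gives about five. A four-hour lengthening accumulates into roughly twenty hours of peak displacement over five cycles, which readings every ten minutes will resolve easily.

Could anything run out in a sealed dish? Assuming about 2 mL of medium with at least 0.1 mM luciferin, we have 200 nanomoles or more, far beyond what a dim reporter consumes. Glucose is tighter: typical recording medium holds roughly 40 to 50 micromoles, and a million cells might use several micromoles daily. Late fading is therefore possible, but it should mainly affect amplitude and baseline, which the analysis accommodates. Sealing limits evaporation, HEPES buffers the acid, and the viability check would expose serious deterioration.

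The inhibitor is also unlikely to be exhausted. A dose around one micromolar supplies two nanomoles, against roughly a picomole or less of target kinase, and these cells have little drug-metabolizing capacity. If activity did decay appreciably, the period would drift back toward normal and leave a pattern in the residuals you already plan to inspect.

The top dose might flatten the rhythm, allowing a cosine fit to return a meaningless period, but you confirm rhythmicity first and have two other doses. Baseline subtraction can alter the amplitude of a long rhythm, yet it should barely change peak spacing over five cycles. The acute dexamethasone response falls mostly within the discarded day. Small temperature differences between positions should contribute minutes rather than hours, because the clock is temperature compensated, and matched DMSO covers solvent effects.

None of these risks seems likely to create or conceal a shift of several hours. I am confident that the design can show whether this batch lengthens the period, so please go ahead as described.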